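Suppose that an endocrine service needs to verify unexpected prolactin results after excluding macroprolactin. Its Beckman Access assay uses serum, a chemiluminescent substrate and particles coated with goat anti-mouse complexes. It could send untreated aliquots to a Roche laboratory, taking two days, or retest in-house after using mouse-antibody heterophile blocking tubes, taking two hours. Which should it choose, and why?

Model answer. The faster route introduces a reagent that a component of the assay can capture. Any such check risks producing the very discrepancy that it is meant to detect.

The anti-mouse coating could engage the blocker, so a changed prolactin might be blamed on the patient's antibodies. This needs testing for prolactin, but the warning from Beckman's LH assay is clear. There, probably through this interaction, the tubes spare most samples and falsely raise a substantial minority 2- to 40-fold, with Roche results remaining stable.

The service should send untreated aliquots away, and allow for the usual bias between methods. Before relying on tubes, it should run treated and untreated portions, including several interference-free sera, on both platforms and inspect every ratio. Increases seen only on Beckman would point to an artifact and should never be issued as corrected results.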